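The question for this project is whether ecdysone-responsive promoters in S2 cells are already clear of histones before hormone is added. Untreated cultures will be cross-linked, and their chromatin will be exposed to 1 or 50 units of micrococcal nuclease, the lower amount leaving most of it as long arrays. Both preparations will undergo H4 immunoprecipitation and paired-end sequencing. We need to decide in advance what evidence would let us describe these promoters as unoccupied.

Our decision will rest on the short fragments from the 1-unit digest. A trough in nucleosome coverage is insufficient, because many such troughs in cross-linked S2 cells yield histone-associated DNA under 140 bp upon light digestion. The customary size filter removes this DNA, and an all-sizes profile obscures it.

Libraries will retain small inserts. Depth, expressed as fragments × 170 bp / mappable genome length, must be well over 240 in total and 1.3 for 1-unit short fragments. Otherwise, we will sequence further before interpreting an absence.

For each dose, we will build one track from fragments under 140 bp and another from those of 140–200 bp, after verifying that the nucleosome peak lies just above the dividing line. Each track will be normalized to its own total and centered on transcription start sites.

We expect any short-fragment peak to weaken at 50 units, although relative tracks cannot measure how much is destroyed. Promoters with a 1-unit peak inside the trough will be reported as bearing histone-associated DNA. If no peak emerges at ample depth, we will retain the conventional depletion calls.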